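Receptor-specific binding is usually measured by competing a labelled antibody fragment off cells with an unlabelled one. When a cell-penetrating peptide is attached, the competitor may remove nonspecific binding too, inflating the receptor's apparent share.

Similarly, streptomycin is put into leaves to halt repair of the photosynthetic machinery, yet it also delays clearance of the protective pigment zeaxanthin, apparently indirectly. Both reagents, by different means, reach beyond their assigned task.

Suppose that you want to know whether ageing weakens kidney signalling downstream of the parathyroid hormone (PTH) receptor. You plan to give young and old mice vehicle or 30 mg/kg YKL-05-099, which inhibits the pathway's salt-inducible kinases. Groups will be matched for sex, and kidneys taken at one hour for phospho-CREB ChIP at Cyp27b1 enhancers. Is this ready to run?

The plan rests on one subtraction with one inhibitor, which charges every side effect to the intended target. The counterpart of nonspecific binding or pigment clearance is hormone secretion. If the drug releases more PTH at one age, those kidneys will look intrinsically more responsive.

YKL-05-099 can raise PTH, which probably drives its hormone-sized phospho-CREB signal, whereas SK-124 can recruit the coactivator CRTC2 and raise neither. Evidence from different labs is mixed, so add these checks first.

1. At both ages, measure serum PTH and the suppressor FGF23 from 30 minutes to 24 hours, including one and three hours.
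2. Add the unrelated inhibitor SK-124 and its vehicle.
3. Include injected PTH, harvested at 30 minutes because its phospho-CREB signal is gone by 60.
4. Immunoprecipitate CRTC2 as well, to confirm target engagement.
5. Compare ages using effects common to both inhibitors.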